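To find out whether a binding protein will work in blood, you can display it on cells, add labelled target and plenty of albumin, and measure fluorescence. The albumin itself can lift the signal, possibly by keeping target off the plastic, so that affinity seems improved. The general point is that whatever fills the tube can influence the reading.

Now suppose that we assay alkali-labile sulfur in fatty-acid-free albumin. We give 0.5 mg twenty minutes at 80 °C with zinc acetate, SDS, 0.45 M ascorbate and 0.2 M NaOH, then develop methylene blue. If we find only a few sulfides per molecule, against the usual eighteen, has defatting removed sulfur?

Notice that we again have a supposed bystander, so plentiful that its weakest effects may show. This time it is ascorbate, and the apparent change is in sulfur content. You couldn't guess the direction from cytometry: ascorbate drives this yield sharply down, and we don't know why. We would be accusing the defatting without grounds.

The cytometrist needs the albumin and must control for it. We can just omit ascorbate, because alkaline release takes no reductant. Mix the protein with about 0.2 M trisodium phosphate, more repeatable than NaOH, 0.12 M SDS and 40 mM zinc. Then give it 45 minutes at 95 °C, alongside untreated albumin.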